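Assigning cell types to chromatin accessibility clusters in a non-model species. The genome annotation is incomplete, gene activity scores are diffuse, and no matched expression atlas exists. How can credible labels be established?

Build each label from several lines of evidence: conserved markers, transcription factor motifs and expression in the tissue itself. The best single investment is usually one or two single-nucleus RNA libraries from matching samples, which provide a reference and help repair the annotation.

Start by removing doublets and checking that clusters recur across individuals and do not simply track depth. Then improve the gene models, since misplaced promoters blur activity scores. Use Liftoff for a close relative's annotation, TOGA for more distant vertebrates, or BRAKER with RNA and protein evidence. Assign orthologues with OrthoFinder, favouring one-to-one matches.

Next, pool reads by cluster, ideally with at least 200 cells each, and call peaks separately. Inspect five to ten markers per expected type, including some that should be closed. Cluster-specific distal peaks often discriminate better than promoters, which can be open in silent genes.

In parallel, run chromVAR or HOMER against GC-matched backgrounds. Motif analysis needs no gene annotation, and binding preferences are well conserved. In vertebrates, for example, PU.1 suggests myeloid or B cells, while HNF4 with HNF1 suggests liver, gut or kidney epithelium. Motifs generally identify families, so check accessibility at the candidate factor's own locus too.

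If new RNA data are out of reach, transfer labels from the nearest species with an atlas, treating them as hypotheses because transfer can force novel cells into known categories. Bulk ATAC from sorted or dissected populations is a better anchor when all available relatives are distant.

Finally, test the labels your conclusions depend on by in situ hybridization with two or three markers each. HCR is convenient because it needs no antibodies. Report the evidence and confidence for every cluster, and where evidence conflicts, keep a broad lineage name. Reserve a few markers before you begin, so that you have a check that played no part in the labelling.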